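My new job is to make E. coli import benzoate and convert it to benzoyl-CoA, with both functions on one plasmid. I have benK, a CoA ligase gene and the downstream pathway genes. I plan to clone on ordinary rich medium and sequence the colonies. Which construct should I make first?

Normally I would start with the smallest module, but here that stalls. BenK and the ligase clone separately in E. coli, yet together give no correct clones on rich medium, even without added benzoate. The likely culprit is CoA getting stuck in benzoyl-CoA. A bigger plasmid that also encodes consuming enzymes can be built, so I need those present from the first joining step. I'll assemble benK, the ligase gene and Geobacter metallireducens bbsABCD at once, then confirm the sequence, uptake and thioester formation.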